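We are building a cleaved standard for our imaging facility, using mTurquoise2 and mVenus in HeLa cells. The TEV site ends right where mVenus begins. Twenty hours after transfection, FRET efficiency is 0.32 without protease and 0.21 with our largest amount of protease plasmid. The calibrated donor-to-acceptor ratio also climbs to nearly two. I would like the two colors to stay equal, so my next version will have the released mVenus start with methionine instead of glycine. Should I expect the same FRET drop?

No, expect FRET to stay close to the control. Your residual is R = 0.21/0.32, so about two thirds of the reporter appears uncut. The adjacent mVenus fold probably obstructs the protease. Under first-order cleavage, a variant with relative rate f leaves R^f. Taking f as very roughly 0.1 for methionine predicts an efficiency near 0.31, even though that residue works in vitro.

I would proceed this way.

1. Confirm that your single-cell efficiencies are corrected for bleed-through and direct mVenus excitation.
2. Retain glycine and add about ten residues of charged spacer, for example a FLAG tag, before mVenus. This can give nearly complete cutting while preserving the acceptor.
3. Run a protease dilution series on both constructs, and compare them at a shared dose below saturation.
4. Treat the old construct with a proteasome inhibitor to test whether degradation explains its rising ratio.
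5. Adopt the new standard if modest protease gives uniformly negligible FRET and a ratio near one.

These expectations rest on few constructs, so let your own titration decide.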